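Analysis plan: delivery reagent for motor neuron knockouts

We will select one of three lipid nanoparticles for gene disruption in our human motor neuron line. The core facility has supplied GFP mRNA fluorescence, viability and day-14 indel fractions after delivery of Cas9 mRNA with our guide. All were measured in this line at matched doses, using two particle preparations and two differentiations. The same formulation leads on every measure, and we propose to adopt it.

We will select from the existing records without a further pilot. An additional comparison would be necessary if fluorescence were our only evidence, because particle performance depends on cargo and even a wide GFP lead can turn into an editing deficit. Here, every candidate has already carried our Cas9 mRNA and guide into our own cells, so nothing has to be inferred from the reporter. We will report ratios of mean indel fractions and adopt the leader. Should its margin fall within batch variation, toxicity and price will settle the choice.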